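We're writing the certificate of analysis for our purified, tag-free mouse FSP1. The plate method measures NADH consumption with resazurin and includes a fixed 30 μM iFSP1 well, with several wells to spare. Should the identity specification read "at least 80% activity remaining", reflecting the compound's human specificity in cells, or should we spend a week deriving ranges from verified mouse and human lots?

The first wording turns an observation about cells into a numerical promise about a purified protein. Those need not agree, because an inhibitor that seems exclusive in cells may favour one isolated enzyme only over a certain span of doses. Beyond it, authentic material can fail the specification.

Your mouse protein would. For reasons not yet understood, iFSP1 inhibits it in this assay with an IC50 of around 13 μM, while the human value is around 0.33 μM. Your fixed well should retain only about 30% of its activity, so you would be unable to certify good lots.

Take the week, and begin with dose-response curves for both references under the exact plate conditions. For the 30 μM well, reasonable but unvalidated starting limits are 15–50% remaining for mouse and at most 10% for human. Treat that well as weak evidence of species, and use a spare one for about 2 μM, where the predicted values are 86% and 14%. Refine both sets of limits in independent runs, and confirm that the species' ranges stay apart before printing them.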